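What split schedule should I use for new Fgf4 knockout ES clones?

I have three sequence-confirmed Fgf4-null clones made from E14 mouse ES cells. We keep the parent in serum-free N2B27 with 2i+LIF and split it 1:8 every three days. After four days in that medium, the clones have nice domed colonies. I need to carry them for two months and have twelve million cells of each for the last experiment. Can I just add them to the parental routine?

I would move the clones onto fibronectin now and add 10% fetal bovine serum to their 2i+LIF.

The usual reasoning is that FGF4 is unnecessary for self-renewal and that PD0325901 blocks MEK anyway, so the knockout should make no difference. Nevertheless, Fgf4-null lines can become severely slow when kept in this serum-free medium long term. Four good days tell you little about week six. Loss of residual ERK activity or of MEK-independent signals might explain it, but the cause is unknown.

Here is a workable routine.

1. Alongside the serum, continue with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. Your E14 stock needs no change. Bank each clone soon.

2. Return cells to serum-free medium a day or more before any experiment, because serum contributes signals of its own. For a close comparison, put some E14 cells through the same sequence.

3. Let counts decide the split. F is the number harvested over the number seeded, and doubling time is t × ln(2)/ln(F) for an interval t. Go no thinner than 1:F. A clone that only quadruples in three days would halve in number with every cycle of your 1:8 routine.

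4. Work backwards from the target using a recent F. Seed at least N/F^k for N cells after k passages. At fourfold expansion, twelve million cells in two passages takes 750,000.

5. Graph cumulative doublings for all four lines over the whole two months. If a clone drops off, compare it with and without serum, alongside the other two, before calling it defective. The advice comes from one lab's practical experience, so your own curves matter.

If serum is prohibited in your experimental cultures, allow for much smaller harvests, split gently and less often, shorten the run and keep a backup in serum. Don't count on recombinant FGF4 without testing it under MEK inhibition.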